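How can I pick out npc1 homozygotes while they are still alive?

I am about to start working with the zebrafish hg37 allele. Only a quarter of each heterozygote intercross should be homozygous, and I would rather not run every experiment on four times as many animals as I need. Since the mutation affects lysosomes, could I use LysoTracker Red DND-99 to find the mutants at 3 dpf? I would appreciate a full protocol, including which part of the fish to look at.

Yes. Look at the olfactory placodes, the paired patches at the front of the head, and do so after the larvae have spent 2 hours out of the dye.

That wait matters more than anything else here. If you look as soon as staining ends, mutants are just a little brighter than the rest, and you could easily decide that the dye is useless at 3 dpf. Two hours later, mutant placodes are still strongly red, whereas sibling placodes have dimmed. Choosing on that difference takes you from about one mutant in four to nearly all mutants.

1. Grow the intercross at 28.5°C until 3 dpf.
2. Give the larvae two rinses in fresh egg water.
3. Dilute LysoTracker Red DND-99 1:1000 in egg water, and incubate them in it for 1 hour in darkness.
4. Remove the staining solution with three rinses of fresh egg water.
5. Leave them in egg water without dye for 2 hours. The rinses do not replace this step.
6. Anesthetize them in 0.16 mg/ml tricaine and mount them in 3% methylcellulose so that you can see the front of the head.
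7. Examine them under a fluorescence stereomicroscope and collect those whose placodes remain strongly stained.

The leftovers are not confirmed non-mutants, because the share of mutants that this sort misses is unknown. Any that you want as non-mutant controls will need genotyping.

For your first clutch, start staining a little over three hours before your microscope slot, and move the larvae with bright placodes into fresh egg water as your mutant group.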